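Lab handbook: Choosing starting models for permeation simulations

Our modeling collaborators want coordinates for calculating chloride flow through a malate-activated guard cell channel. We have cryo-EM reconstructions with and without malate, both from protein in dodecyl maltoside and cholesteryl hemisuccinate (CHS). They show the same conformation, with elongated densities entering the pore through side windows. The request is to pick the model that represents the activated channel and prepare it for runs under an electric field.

Neither model can yet be called activated. CHS can park its sterol in a side window and bind the malate-coordinating arginines with its succinate, apparently holding the channel in lipid-plugged states. Simulations would inherit that bias.

1. Examine both maps for sterols whose head groups reach likely malate-binding residues. Malate elsewhere in the pore does not clear the additive of suspicion.

2. Make protein that never encounters CHS. This step matters most, because processing cannot recover a state the sample lacks. Extract in dodecyl maltoside, exchange into lauryl maltose neopentyl glycol (LMNG), and hold other conditions constant. Extra malate is no substitute, since CHS concentrates in micelles.

3. Image that protein with and without malate, so that additive removal is not mistaken for activation.

4. Classify every dataset equally thoroughly on the pore and windows, with no symmetry imposed. Symmetric averaging smears lipids. Sort by pore contents and side chains, since backbones may differ by only about 1 Å.

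5. Assign leftover densities before building them. Chains of 16–18 carbons suggest phospholipid, whereas LMNG tails have about ten. Lipid extraction and tandem mass spectrometry establish presence, but not location.

6. Calculate pore radii with lipids included and deleted, to separate plugging from protein constriction. Bare chloride needs about 1.8 Å.

7. Send an unplugged, malate-bound model, if one emerges, for simulation under voltage, and check its contacts by mutagenesis and patch clamp. Warn the modelers that a wide pore captured at zero voltage may need further rearrangement to conduct.

Competition is inferred from overlapping sites in a single channel, and lipid gating in native membranes remains hypothetical. Until the new comparison is complete, label the existing models as showing no detected malate-dependent change in CHS. If omission makes no difference, pursue structures in bilayers and under voltage.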